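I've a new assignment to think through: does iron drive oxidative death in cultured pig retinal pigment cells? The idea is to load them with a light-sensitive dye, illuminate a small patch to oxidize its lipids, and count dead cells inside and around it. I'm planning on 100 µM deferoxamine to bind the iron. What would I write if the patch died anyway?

I couldn't write "iron independent" yet. In HeLa cells killed by light-driven removal of the protective enzyme GPX4, that deferoxamine dose limits spread without saving the triggered cells, although the membrane-permeable chelator 2,2′-bipyridyl saves both at 100 µM. If that carries over to my dye and cells, I'd get a false negative. Even between labs the outcome varies, so I need my own comparison. I'll run vehicle and each chelator at 100 µM, lit and unlit, and count the patch separately from its surroundings.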